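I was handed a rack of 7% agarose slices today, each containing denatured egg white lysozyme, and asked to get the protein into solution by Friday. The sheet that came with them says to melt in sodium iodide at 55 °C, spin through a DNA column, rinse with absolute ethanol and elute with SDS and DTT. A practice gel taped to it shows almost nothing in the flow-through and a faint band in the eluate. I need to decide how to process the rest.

The DTT only arrives after the heating. With so little flowing through, I suspect the lysozyme is stuck on the silica, perhaps crosslinked by oxidation during melting, and reductant at elution won't adequately rescue it. I'll add fresh DTT to 1% before anything gets warm. For binding, I'll use final concentrations of 5 M NaI and 1 M NaCl, with the pH just under 5, which should help this small protein a little. The mechanism is only inferred, so I'll first compare eluates from two matched slices, melted with and without DTT.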